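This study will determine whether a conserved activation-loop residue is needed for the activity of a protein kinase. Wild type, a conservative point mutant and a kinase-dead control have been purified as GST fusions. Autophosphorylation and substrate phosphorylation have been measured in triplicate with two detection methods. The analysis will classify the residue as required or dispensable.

Classification will wait until all three proteins have been prepared in parallel as GST and MBP fusions and also assayed after tag removal. A mutant can be nearly inactive with GST yet active with MBP, even when wild type tolerates both. Replicates and alternative readouts only reproduce each construct's behavior.

Within each format, we will divide the mutant rate by the wild-type rate, after subtracting the kinase-dead rate from both. Consistently near-zero values will mean required in vitro, and consistently retained activity will mean the substitution is tolerated. Disagreement will be reported as construct-dependent.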